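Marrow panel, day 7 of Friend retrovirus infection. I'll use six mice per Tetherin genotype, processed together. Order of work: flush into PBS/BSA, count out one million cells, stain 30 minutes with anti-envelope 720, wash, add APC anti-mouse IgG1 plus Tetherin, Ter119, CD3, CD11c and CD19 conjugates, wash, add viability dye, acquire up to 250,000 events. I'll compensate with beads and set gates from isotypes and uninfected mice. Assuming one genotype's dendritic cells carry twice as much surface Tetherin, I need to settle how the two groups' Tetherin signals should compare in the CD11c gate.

The higher-expressing genotype should show about twice the Tetherin fluorescence in the CD11c gate, with the raw ratio slightly under two until background is subtracted.

The Tetherin antibody is directly conjugated and the cells are intact, so the signal scales with the amount of surface protein. Equal cell numbers, shared reagents and a single set of instrument settings keep that scale the same for all twelve mice.

There is no Fc block in this sequence, and dendritic cells have Fc receptors, so some antibody may bind regardless of antigen. To obscure the difference, that binding would have to rival the specific signal or differ substantially between genotypes. Neither is likely here. Marrow CD11c cells include many plasmacytoid dendritic cells, which are very bright for Tetherin, and both groups are at the same day of infection and stained together. Shared background only pulls the ratio toward one. As a rough illustration, specific signals of 100 and 200 with a background of 10 would read 110 and 210, or 1.9-fold. Even a background of 25 would leave 1.8-fold, and the isotypes will show approximately how much there is.

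I'll gate live, single CD11c-positive cells, take the Tetherin fluorescence intensity for each mouse, subtract the isotype value and compare the six values per genotype. I expect a roughly twofold difference, seen as a shift of about 0.3 decades on a log axis.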